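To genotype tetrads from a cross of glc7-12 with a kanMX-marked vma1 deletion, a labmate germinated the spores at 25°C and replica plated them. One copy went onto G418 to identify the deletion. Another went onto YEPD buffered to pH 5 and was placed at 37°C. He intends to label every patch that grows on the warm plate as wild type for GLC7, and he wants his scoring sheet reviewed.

The sheet would mislabel glc7-12 single mutants as wild type, because pH 5 buffered medium allows them to grow at 37°C. Severe failure should be limited to spores that also carry vma1Δ, making heat sensitivity appear to travel with the deletion.

Retest the G418-sensitive spores on unbuffered YEPD at 25°C and 37°C, alongside known glc7-12 and wild-type controls. For resistant spores, determine the GLC7 allele by sequencing. Keep the buffered replica, since once genotypes are assigned it lets you compare the double mutants with both growing single mutants.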